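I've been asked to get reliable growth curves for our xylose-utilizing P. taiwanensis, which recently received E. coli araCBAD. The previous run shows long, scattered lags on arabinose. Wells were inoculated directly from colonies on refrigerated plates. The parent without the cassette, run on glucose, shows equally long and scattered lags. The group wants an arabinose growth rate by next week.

Fresh precultures and matched starting densities are the usual first fix. Is there any reason to do otherwise? I'd suspect a harmful imported gene if the delay appeared specifically on the inducing sugar, as can happen with araE in this host, although labs' results are mixed. But our parent lags just as badly on glucose, and it has no arabinose cassette to blame. That points to the inoculum. I'll wash exponentially growing cells, inoculate evenly, check that the scatter disappears, and fit ln(OD) against time over the exponential phase.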